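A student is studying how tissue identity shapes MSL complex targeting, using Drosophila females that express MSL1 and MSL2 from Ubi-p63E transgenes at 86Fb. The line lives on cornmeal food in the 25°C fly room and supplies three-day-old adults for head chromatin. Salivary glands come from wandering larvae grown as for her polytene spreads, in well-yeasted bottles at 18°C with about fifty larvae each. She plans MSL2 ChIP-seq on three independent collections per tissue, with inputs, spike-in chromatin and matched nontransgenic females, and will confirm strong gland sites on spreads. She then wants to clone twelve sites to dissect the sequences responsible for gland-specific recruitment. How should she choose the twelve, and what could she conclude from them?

The twelve sites will only be informative if their gland preference comes from the tissue. Several alternatives are already covered. Inputs account for under-replication in polytene chromatin, nontransgenic females expose antibody background and sticky active promoters, and using one line holds the insertion site constant. Spike-ins help distinguish a global difference in binding from a redistribution.

Rearing temperature is not covered. Growing larvae at 18°C is a way to obtain large, easily spread chromosomes, and it is harmless when glands are compared with other glands. Here the heads come from 25°C, so tissue and temperature change together. Temperature could alter output from the ubiquitin promoter, roX RNA levels or complex assembly, and MSL occupancy depends strongly on how much complex is available, retreating to high-affinity sites when it is scarce. The size and direction of any effect are uncertain, but it could produce reproducible peaks that look gland-specific. Spreads from the same cool bottles would confirm those peaks while sharing their cause, and months of cloning could follow.

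She should therefore raise the larvae at 25°C for both ChIP and confirmatory spreads, keeping the low density and yeast and accepting somewhat thinner chromosomes. The twelve should be sites bound in all three gland collections, absent from nontransgenic controls and most depleted in heads relative to shared sites of similar strength in glands. If a cloned fragment recruits MSL2 at a common autosomal landing site in glands but not heads, she can conclude that it suffices for that preference in these females, and mutations can identify the sequences required. Whether those sequences respond to a gland factor, larval stage, accessibility or complex abundance would remain open, as would their behaviour in normal males.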